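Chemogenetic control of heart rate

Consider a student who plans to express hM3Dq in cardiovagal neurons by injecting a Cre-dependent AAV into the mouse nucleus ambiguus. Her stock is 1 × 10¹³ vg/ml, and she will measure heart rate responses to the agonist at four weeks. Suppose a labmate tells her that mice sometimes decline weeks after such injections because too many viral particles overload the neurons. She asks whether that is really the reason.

That explanation is possible, but it is not settled. Bench experience shows that AAV in the ventrolateral medulla can produce sudden toxicity after two to three weeks, even in mice that recover well from surgery. Concentration may contribute, but so might a particular construct or a contaminant. A titer tolerated with someone else's vector therefore cannot vouch for hers.

She should test her own lot in a few Cre-positive mice, taking a tenfold dilution as the first thing to try. The dose in vg is titer (vg/ml) × volume (nl) × 10⁻⁶, so 150 nl at 1 × 10¹² vg/ml delivers 1.5 × 10⁸ vg. Weight, breathing and activity should be recorded daily for the whole four weeks, under defined humane endpoints. She can then test the agonist and stain the medulla for receptor expression and surviving neurons.

If mice deteriorate or neurons are lost, she should lower the dose or switch lot or promoter. If expression is missing, she should examine targeting and staining first. Healthy mice with intact, expressing neurons mean that she can begin the heart rate experiment.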